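Things that work best under different conditions cannot all show their best in a single test. Take indole, which helps Pseudomonas survive an antibiotic. Some mutants need more than normal cells do, and others less. Give them all the customary dose, and you may record no protection in strains that are quite capable of it.

Or take APE1, an enzyme that cuts DNA where a base is missing. Attach a peptide there, and cutting almost stops in the usual buffer. Lower the magnesium and pH, and it slowly proceeds. Nobody knows why, but in both cases an apparent inability depends on the assay.

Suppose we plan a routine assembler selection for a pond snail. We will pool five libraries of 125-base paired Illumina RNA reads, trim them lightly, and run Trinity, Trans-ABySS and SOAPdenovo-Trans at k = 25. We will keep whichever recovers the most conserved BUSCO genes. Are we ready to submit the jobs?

We have three candidates and one preparation, so a low score could mean merely a poor fit. Trimming is our dose or buffer, and the assemblers are our strains or substrates. With plant reads, light trimming slightly favours the first two programs and can halve SOAPdenovo-Trans's recovery at this k. For snails and longer reads, we should suspect that it will be underrated, and check.

So extend the plan before submitting. Correct with Rcorrector, and assemble both lightly and strictly trimmed reads. For the strict set, use Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even at the price of a quarter of the reads. If the suspicion holds, SOAPdenovo-Trans should improve markedly. Give it those reads at k = 21 and with multiple k-mers too, where it can match or outdo Trinity, and only then choose.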